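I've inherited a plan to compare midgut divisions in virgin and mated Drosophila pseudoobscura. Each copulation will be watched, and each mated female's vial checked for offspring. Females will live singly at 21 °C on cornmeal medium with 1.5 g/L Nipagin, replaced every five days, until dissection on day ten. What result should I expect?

The obvious worry is that some supposedly mated females won't have mated, but observed copulations and progeny take care of that.

More troubling is that each group has days to shape its own environment, and only one has offspring to help. If the reference group's surroundings deteriorate in a way that excites the measured process, its values creep towards those of the treated group.

Here the reference flies sit on unworked food. With melanogaster, such food can acquire a microbial film despite the preservative, probably because larvae would normally break it up, and the resulting stress accelerates gut renewal. I suspect the same here, without knowing it. So I'd tentatively expect more divisions after mating if the food stays clean, but a narrowed or even inverted difference if it doesn't.

A flat result will mean little unless I've excluded slime in the virgin vials. I'll run some virgins ahead on this exact schedule and check their food each morning. Any film means trying 3 g/L Nipagin for both groups, solvent matched, and changing vials at least every second day. Before the main run, I'll want to see clean surfaces, few virgin mitoses, and normal survival and fecundity.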